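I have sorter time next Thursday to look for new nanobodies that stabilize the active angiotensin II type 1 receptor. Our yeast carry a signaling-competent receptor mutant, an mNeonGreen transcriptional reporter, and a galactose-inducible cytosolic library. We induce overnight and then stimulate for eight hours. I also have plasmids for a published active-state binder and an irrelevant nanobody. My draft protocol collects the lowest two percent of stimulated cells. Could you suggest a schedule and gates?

Plan on collecting bright cells, and confirm that choice before Thursday. With this receptor, active-state nanobodies can lift maximal output twofold to more than tenfold without lifting baseline. Extra surface delivery apparently outweighs G protein competition, so your draft gate could discard the best clones.

1. Put both controls in the library vector and titrate agonist using your screening schedule. Calculate background-subtracted binder-to-control ratios at zero and maximal agonist.
2. If the binder enhances, gate stimulated cells where it is most enriched over the control, then loosen the cutoff to admit twofold enhancers. Use a dim gate if it inhibits, as happens with some other receptors.
3. Regrow the bright pool and sort without agonist, keeping cells at control baseline to remove constitutive activators.
4. Retransform individual clones and require reproducibly increased maximal output with unchanged basal output.
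5. Check an unrelated receptor, an agonist-affinity shift, and surface receptor abundance.

These gates are extrapolated from a few related clones, and the chaperone explanation is correlative. A mock sort of your two controls mixed together will check recovery.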